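At first glance I'd have blamed weak plasmid expression in primary blood vessel cells on too little DNA. Yet extra DNA helps only erratically. The cells probably recognise it as foreign and shut its expression down, so the attempt to introduce a gene helps to create the poor result.

My other reading concerns cotton seedlings, where bacteria ferry in reporter genes. Nobody knows why some strains give more signal, but those strains also stir up more wound-related transcription, which can pass for ordinary regulation. Both readouts include the cells' answer to the experimenter.

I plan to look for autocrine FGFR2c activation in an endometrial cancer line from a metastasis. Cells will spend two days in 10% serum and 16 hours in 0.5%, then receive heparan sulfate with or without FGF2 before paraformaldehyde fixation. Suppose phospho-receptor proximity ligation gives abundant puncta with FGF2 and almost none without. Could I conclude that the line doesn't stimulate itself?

My cells would have something to answer too: sixteen lean hours, in place of foreign DNA or bacteria. The mechanisms needn't be related, and since one example lowers a signal and the other raises one, they can't give me a direction. It is a particular finding that starved endometrial cells can lose FGF2, probably leaving the receptor idle. Adding ligand bypasses that loss, so my control would prove only that receptor and assay work. I could be writing off a real loop.

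Since starvation can mask autocrine activation in just this way, I need the main test in 10% serum, with the 0.5% arm beside it and FGF2 staining in both. That also checks whether the effect applies here, as results vary between labs and cell types. If ligand and basal puncta fall together on starvation, I'll suspect an interrupted loop, and test the full-serum signal with 300 nM infigratinib, an FGFR inhibitor, and with FGF2 knockdown.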